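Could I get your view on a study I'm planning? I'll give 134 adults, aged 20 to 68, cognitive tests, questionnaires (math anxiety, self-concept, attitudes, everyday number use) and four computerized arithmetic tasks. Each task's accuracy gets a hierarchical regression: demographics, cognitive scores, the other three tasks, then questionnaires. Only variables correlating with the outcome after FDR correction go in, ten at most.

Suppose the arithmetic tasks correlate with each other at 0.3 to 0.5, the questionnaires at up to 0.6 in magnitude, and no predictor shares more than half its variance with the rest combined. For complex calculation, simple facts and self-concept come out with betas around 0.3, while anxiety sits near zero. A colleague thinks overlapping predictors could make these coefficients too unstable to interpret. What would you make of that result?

Multiple regression is most comfortable with designed experiments, where predictors vary independently and outcomes are continuous. With correlated psychological scores, it relies on each predictor retaining enough variation of its own to estimate a slope. Here, each retains at least half, so variance inflation factors are at most 2 and standard errors at most about 1.4 times those for uncorrelated predictors.

With 134 participants, ten predictors and, for illustration, 40 to 50% of outcome variance explained, the standard error of a standardized beta would be roughly 0.06 to 0.10. A beta of 0.3 therefore sits at least three standard errors from zero. Overlap would need to approach 80% shared variance to make it marginal, so the colleague's concern does not hold at these values.

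The method also relies on reasonably behaved residuals. Accuracy on simple facts can crowd against the ceiling, letting a few low scorers drive a slope. Correlations of 0.3 to 0.5 with the other tasks suggest useful variation, however, and an influence plot would reveal the exception.

The coefficients can be interpreted as they stand. Simple fact accuracy and self-concept each have a moderate association with complex calculation after adjustment for the other predictors, although their similar betas cannot be ranked. Anxiety, having passed the screen, correlates with performance but adds little once those predictors are known. Its interval, roughly ±0.15 to 0.2, still permits a small unique contribution, and the model cannot say whether anxiety acts through self-concept or merely accompanies it.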